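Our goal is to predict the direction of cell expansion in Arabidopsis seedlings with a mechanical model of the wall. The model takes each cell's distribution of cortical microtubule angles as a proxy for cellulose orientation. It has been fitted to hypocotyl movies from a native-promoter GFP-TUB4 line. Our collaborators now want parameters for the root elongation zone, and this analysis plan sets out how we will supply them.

The root fit requires a new reporter. Our existing fusion incorporates in aerial tissues but is left in the cytosol in roots, where orientation software would return angles from noise and cell edges. The model could then mistake failed labelling for disordered arrays.

We will first introduce T166A, replacing threonine with alanine at position 166 of tubulin itself. GFP will remain at the N-terminus, under about 1.5 kb of TUB4 promoter. This single change promotes strong incorporation in roots.

Next we will screen the elongation zone in roughly ten independent lines. Labelling will be scored as filament crossings per unit length of a line spanning the cell and verified with a separate microtubule label. Only verified lines will supply angles for fitting.

Because expansion is our outcome, we cannot rest on qualitative reports that these plants grow normally. We will measure elongation, skewing and cell-file twisting against untransformed controls. Catastrophe and shrinkage rates will enter the model only after comparison with another marker, as this reporter's dynamics remain unvalidated.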